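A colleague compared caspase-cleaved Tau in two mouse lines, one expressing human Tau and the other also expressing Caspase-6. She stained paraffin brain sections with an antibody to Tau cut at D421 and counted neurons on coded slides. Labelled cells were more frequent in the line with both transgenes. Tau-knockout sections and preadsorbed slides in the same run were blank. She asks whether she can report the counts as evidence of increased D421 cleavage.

She should report the counts as planned. The right analysis is the ordinary one, which averages matched sections within each mouse and compares the lines with the animal as the unit of replication.

Staining for cleaved Tau becomes misleading when the antibody binds something else in the section. That happens with Tau-C6g, the antibody for the D13 cut, which labels paraffin mouse brain even when its epitope is absent. A D13 question is therefore better addressed on a denaturing blot against Caspase-6-digested recombinant Tau, although a missing band there settles nothing.

Her antibody is a different reagent, and it left knockout tissue blank under her own conditions. Preadsorption also removed its signal. Each cleavage-site antibody stands on its own validation, and hers has passed the relevant checks, so there is no reason to change assays.

She should show the control images beside the counts and state her retrieval conditions and dilution. Her conclusion should name D421, since these slides say nothing about cutting at other sites.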